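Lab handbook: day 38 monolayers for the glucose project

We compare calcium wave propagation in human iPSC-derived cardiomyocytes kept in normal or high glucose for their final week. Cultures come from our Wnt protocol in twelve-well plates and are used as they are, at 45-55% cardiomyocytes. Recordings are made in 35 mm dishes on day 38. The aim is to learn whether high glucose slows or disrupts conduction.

The usual first instinct is to fill the dishes around day 28, giving non-myocytes less time to spread. However, cells dissociated after about day 20 may reconnect patchily, which could pass for glucose injury.

1. **Replate both arms on day 15, with coordinated beating present.** This step matters most, because cells aged 12-18 days are better at rebuilding continuous sheets.
2. Apply TrypLE for about 5 minutes at 37°C, then seed on Matrigel in RPMI/B27 plus 10 µM Y-27632. Gentle handling helps survival.
3. Keep the cells in those dishes through day 38. They need at least 10 days to recover, and lifting them again would forfeit the early start.
4. Reserve undissociated wells of matching age, so that handling effects can be recognised.
5. Confirm 1:1 capture and intact wavefronts in normal-glucose dishes at 60 and 100 bpm, since slow pacing can hide defects.
6. For each new line, try replating on days 14, 18 and 24 and map on day 38, because this window has not been widely confirmed.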